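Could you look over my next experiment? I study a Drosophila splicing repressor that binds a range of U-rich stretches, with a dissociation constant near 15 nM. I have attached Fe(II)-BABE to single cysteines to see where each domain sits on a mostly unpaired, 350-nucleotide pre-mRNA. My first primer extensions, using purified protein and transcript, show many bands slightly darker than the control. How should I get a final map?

Your repressor is probably cutting from many weak sites on the naked RNA. Try dilute fly nuclear extract, whose proteins may mask those sites enough to outweigh radical scavenging.

Heat the RNA briefly to 95°C and snap cool. Assemble 33 µL reactions containing 0.1 µM RNA, 20 mM HEPES-KOH (pH 7.4), 100 mM KCl, 2.5 mM MgCl₂, 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. Test 0.9 and 1.2 µM conjugate, since doses that saturate pure RNA may fall short.

Incubate for 30–45 minutes at 30°C and chill for 5–10. Cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol.

After primer extension, normalize to invariant bands and divide by a mock-conjugated cysteine-free control in the same extract. Ratios of at least 2 are strong, while 1.2–2 needs replication. Binding-site mutations should abolish cuts.

The supporting evidence is thin and qualitative, so run extract-free reactions too and keep whichever gives higher reproducible ratios.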